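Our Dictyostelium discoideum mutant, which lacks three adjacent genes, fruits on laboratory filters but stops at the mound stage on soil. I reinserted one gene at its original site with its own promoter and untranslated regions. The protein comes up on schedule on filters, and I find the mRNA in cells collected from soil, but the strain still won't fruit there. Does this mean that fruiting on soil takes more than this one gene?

Best answer: Finding an mRNA does not establish that its protein accumulates, because translation and protein turnover can change with the environment. Even at its native site, your gene could produce protein on filters and nothing detectable on soil.

Develop four strains on soil: wild type, the deletion, your reinsertion and one with the entire region restored intact. Collect them while wild type expresses the protein, including before mounds stall if expression has started. Immunostain them alongside your filter-grown strain under identical settings. Define background with soil-grown deletion cells, and compare intensity, localization and positive fraction between structures of the same morphology.

The answer is yes if the intact region restores fruiting and your strain shows comparable protein. Unstained mounds beside stained control mounds cast doubt on the construct. If the protein normally appears only after the mound stage, its absence might be a cause or an effect of stalling. Neither absence settles sufficiency.

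This caution rests on limited observations in Leishmania, so let your soil and filter comparison decide whether it extends to your amoebae.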